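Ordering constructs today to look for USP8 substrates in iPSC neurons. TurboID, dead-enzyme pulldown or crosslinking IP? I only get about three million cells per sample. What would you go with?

I'd go with TurboID. At three million cells, it helps that labelling accumulates over time and captures brief encounters at endosomes that wouldn't survive lysis. It reports neighbours, though, so substrates will need a second test.

1. Order wild-type USP8 and catalytically dead C786A (human numbering), each with N-terminal TurboID, a flexible linker and a V5 tag. Add a matched cytosolic TurboID control.
2. Use a promoter that stays active in neurons, such as EF1α or synapsin, since CMV tends to silence. The fusion is about 4.4 kb, so keep the lentiviral backbone lean.
3. Titrate towards endogenous expression and transduce after differentiation, because excess dead USP8 disrupts endosomes and can create false hits.
4. Pilot 50 µM biotin for 30 minutes and two hours, checking by streptavidin blot. B27 contains biotin, so include a sample with none added to see the background.
5. Aim for four replicates per construct. Lyse in RIPA, capture on about 20 µL of magnetic streptavidin slurry, digest on the beads and ask for DIA acquisition. Wash the cells gently but thoroughly first, as free biotin competes for the beads.

Compare each bait with the cytosolic control separately and keep hits from either. A further rise with the mutant suggests trapping, but wild-type-only hits are candidates too, since some Cys-to-Ala DUBs lose substrates, probably because free ubiquitin plugs the active site. Then test whether the candidates' ubiquitylation increases after USP8 knockdown and is rescued only by wild type. STAM1 and STAM2 make good positive controls for labelling.

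A dead-enzyme pulldown gives more direct evidence of trapping, but usually needs more material, so it's better for follow-up in HEK293T cells. USP8 may trap well, but run wild type alongside and blot for ubiquitin: a high smear fits trapping, while strong mutant-only mono- or diubiquitin suggests plugging. The V5 tag lets you use the same constructs if you choose EF1α. Crosslinking IP makes sense if the fusion mislocalises or you need endogenous USP8 and have an excellent antibody, but optimising it would consume a lot of neurons.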